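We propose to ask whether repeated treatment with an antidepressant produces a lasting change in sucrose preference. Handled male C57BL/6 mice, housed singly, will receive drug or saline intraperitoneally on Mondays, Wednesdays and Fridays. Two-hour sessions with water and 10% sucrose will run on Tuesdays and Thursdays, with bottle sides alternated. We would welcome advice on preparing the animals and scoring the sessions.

Reviewer's comment: I looked first at whether the procedure could move the score's denominator, since that can manufacture an effect. Prolonged treatment with some inhibitors of the enzyme AKT, for instance, lowers total AKT for unknown reasons, inflating any signal divided by it.

In sucrose tests, an unfamiliar injection just before the session raises water drinking, and so lowers preference with sucrose intake intact. But that requires a recent injection. Water intake returns to normal on the days between injections, and all your sessions fall on those days.

The ordinary method is therefore suitable. Accustom the mice to both bottles until drinking is stable, subtract drip, and calculate 100 × sucrose / (sucrose + water). Compare drug with saline across the treatment weeks, without adding a course of practice injections.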